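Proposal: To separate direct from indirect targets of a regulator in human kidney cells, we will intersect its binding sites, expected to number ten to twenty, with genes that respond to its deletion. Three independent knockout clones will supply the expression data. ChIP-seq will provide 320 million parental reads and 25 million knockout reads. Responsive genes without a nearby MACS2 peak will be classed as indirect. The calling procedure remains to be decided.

Review: Clonal quirks would be the standard objection, but three independent clones answer it reasonably.

My concern is that absence will be inferred from a comparison between very unequal datasets. An automatic adjustment makes their totals agree, but doesn't guarantee the sensitivity of a matched comparison.

With nearly thirteen ChIP reads per control read, MACS2 could miss around half your sites, and their genes would be mislabelled as indirect. The cause is unknown, and the evidence is limited to one factor and an old version.

Please specify real subsampling, which the program's scaling does not reproduce. Generate five random sets of 32 million ChIP reads before deduplicating, and call each against the knockout at defaults. If the whole library returns fewer peaks, exclude that list from the classification.

Add a completeness test: rerun the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, taking fragment length L from cross-correlation. Accept peaks that consistently pass a pairwise irreproducible discovery rate of 0.01, and check agreement with the default subset lists. Weak sites can still escape, so inspect both tracks at responsive genes and report any additions separately.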